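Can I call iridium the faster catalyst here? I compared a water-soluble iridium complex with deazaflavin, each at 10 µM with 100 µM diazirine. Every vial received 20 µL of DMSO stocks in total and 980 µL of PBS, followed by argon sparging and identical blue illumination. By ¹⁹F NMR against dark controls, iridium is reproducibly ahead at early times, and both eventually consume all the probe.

Yes, you can. Such a ranking becomes misleading when the shared solvent is rich in DMSO, because illuminated deazaflavin oxidises it to dimethyl sulfone and decomposes sooner in the process. Your vials contained 98% PBS, with only 2% DMSO from the stocks, and deazaflavin tolerates that amount. Both catalysts were therefore in a suitable medium, and the ordinary side-by-side reading holds. Plot conversion against time, show the spread between replicates, and report that iridium activates this diazirine faster under your illumination conditions.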